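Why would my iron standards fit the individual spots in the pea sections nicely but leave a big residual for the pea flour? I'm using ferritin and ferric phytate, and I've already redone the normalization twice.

Most likely the flour contains a form of iron that your spots missed. Spots usually get picked for brightness, while flour includes all the dilute iron, plus the seed coat if the peas weren't dehulled. Different proportions of ferritin and ferric phytate would still fit, so I'd leave the normalization alone.

Plot the residual and overlay the flour on your averaged spots. The shape of the mismatch helps separate the causes:

- A missing native species leaves reproducible structure around the edge and white line. Extra intensity on the low-energy side suggests Fe(II), so try ferrous sulfate or Fe(II) nicotianamine. Otherwise, try ferric citrate. Add one at a time, keeping it only if the structure disappears and the R-factor falls by roughly 20% or more.

- Milling may have added steel. Peas contain only around 50 mg/kg iron, so a little matters. Look for a shoulder near 7112 eV and a weak white line, and add iron foil to the fit. If that works, regrind in agate or zirconia.

- An energy offset gives a residual shaped like the spectrum's first derivative, and is most likely if the flour was run separately. Align the reference foils, or allow one common shift and see whether the misfit vanishes.

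- Background iron from the holder, tape or windows can matter for dilute flour while being negligible at bright spots. Run a blank in the same geometry and subtract it before normalizing.

I'd start with the shift and the extra standards, since those take minutes and need no beamtime. Compare the first and last flour scans too. An edge creeping downward suggests photoreduction, in which case use the early scans and measure cold next time.

If nothing fits, measure hull, cotyledon and embryonic axis as separate pellets to locate the missing component. Until then, report the flour as containing an unidentified species, because percentages from the two-standard fit will be biased.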